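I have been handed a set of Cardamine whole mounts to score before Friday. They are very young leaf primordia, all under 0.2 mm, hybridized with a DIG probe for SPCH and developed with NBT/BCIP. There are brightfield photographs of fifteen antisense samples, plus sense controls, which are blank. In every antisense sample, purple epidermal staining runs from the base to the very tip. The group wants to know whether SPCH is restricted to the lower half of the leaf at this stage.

Do I need a more sensitive detection method before answering? Colorimetric staining causes trouble when a strong basal zone gives way to pale tissue and someone takes that edge as the end of expression. Isolated positive cells can go unseen in the pale part, so the domain comes out too short. For a boundary like that, I would use tyramide fluorescence, clear in ClearSee with Calcofluor, and search the distal epidermis by confocal.

Here, though, the colour already reaches the tip in every sample. There is no unstained distal stretch whose emptiness I have to trust, and finding extra cells could not extend the domain past the end of the leaf. The blank sense controls support reading the colour as specific. Nobody is asking for cell counts or co-expression.

I will score the photographs as usual. For each primordium, I will measure from the base to the farthest epidermal staining and divide by total length. Then I will report that SPCH is not restricted to the lower half at this stage. No new hybridization is needed.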